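To measure gene delivery to sensory ganglia, microscopists outline neurons with a Nissl stain and count those that fluoresce. After high spinal doses, some of the brightest neurons lose that stain, possibly because overexpression disturbs protein synthesis. They go uncounted, and delivery is understated.

Some blood analysers recognise neutrophils by the enzyme myeloperoxidase. Isolating the cells makes them release it, so some stain weakly and are logged as monocytes. The mechanisms differ, but each procedure strips an identifying signal from cells that it strongly affects.

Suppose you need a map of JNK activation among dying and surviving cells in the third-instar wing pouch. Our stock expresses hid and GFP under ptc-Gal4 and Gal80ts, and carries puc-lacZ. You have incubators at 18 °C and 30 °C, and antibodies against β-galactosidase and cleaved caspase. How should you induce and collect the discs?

Here the procedure is ablation, and the signal at risk is puc-lacZ. A 16 h pulse plus recovery depletes it in dying cells, probably through the death process, making the response look exclusive to survivors.

A second marker can recover a missed neuron or neutrophil, but caspase staining can't tell you whether a dark cell activated JNK. You must catch it earlier. This reporter also trails caspase activation by hours, so dissecting straight after a short pulse shows little induction.

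1. Raise larvae at 18 °C and shift them to 30 °C for 6 h.
2. Return them to 18 °C for 6 h, then dissect. Expect reporter in both populations.
3. Include end-of-pulse discs and shifted discs lacking hid.
4. If caspase is active but the reporter is at baseline, extend recovery. If only survivors are labelled amid extensive death, shorten the pulse.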